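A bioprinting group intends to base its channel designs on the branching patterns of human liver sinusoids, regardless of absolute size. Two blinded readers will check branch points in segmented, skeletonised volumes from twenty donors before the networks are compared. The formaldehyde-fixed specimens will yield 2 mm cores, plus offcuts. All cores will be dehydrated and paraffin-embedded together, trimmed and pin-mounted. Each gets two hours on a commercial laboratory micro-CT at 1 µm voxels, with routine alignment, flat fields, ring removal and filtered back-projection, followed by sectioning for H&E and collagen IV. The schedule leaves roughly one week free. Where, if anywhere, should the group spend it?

Dehydration and paraffin embedding shrink liver, but the designs depend on branching pattern rather than absolute size, and moderate shrinkage largely preserves connectivity. Sinusoids are roughly 5 to 10 µm wide, so 1 µm voxels should sample them adequately even after processing. Twenty donors and two blinded readers give reasonable protection against individual variation and subjective scoring.

All of this presumes that the scan can distinguish a sinusoid from the surrounding hepatocytes. No contrast agent is included, and embedding both fills the lumens and infiltrates the cells with wax. Unstained tissue and paraffin differ only modestly in X-ray attenuation, while a laboratory source supplies few photons per micrometre-sized voxel. Optimised phase-contrast imaging can reveal unstained tissue in wax, but laboratories report mixed results, and a routine two-hour scan with filtered back-projection cannot be assumed to do so. Flat fields and ring removal correct artefacts without supplying missing contrast.

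The risk is that large vessels will appear while sinusoids dissolve into noise. Skeletonisation would then turn small gaps and false bridges into incorrect branches, corrupting exactly the property being sought. Both readers would be inspecting the same inadequate images, and histology would expose the problem only after scanning. Because all cores are embedded together, the easiest opportunity to stain them would also have passed.

The offcuts allow this to be tested without committing any cores. The group should spend the week, before batch embedding, on a contrast pilot using offcuts trimmed to 2 mm. Some should follow the existing protocol and others should first receive phosphotungstic acid, which binds protein and increases tissue attenuation. Both sets should be embedded, scanned and segmented at the intended settings, then compared with matching sections to see whether lumens and junctions are recovered through to the centre.

If the unstained pieces yield faithful networks, the original protocol can proceed. If only the stained pieces do, all cores should be stained before embedding. If neither does, the cores should remain unembedded while phase-contrast imaging is arranged.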